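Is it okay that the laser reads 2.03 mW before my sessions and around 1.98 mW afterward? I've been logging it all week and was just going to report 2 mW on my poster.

Yes, that's fine, and 2 mW is the right number to report. The change is about 2.5%, which is ordinary for laser warm-up or fiber coupling drift and comparable to the calibration uncertainty of a typical power meter.

On the poster, just say where you measured it, for example "2 mW at the fiber tip" or "2 mW at the patch cord output." Your log gives you a ready answer if anyone asks about stability.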